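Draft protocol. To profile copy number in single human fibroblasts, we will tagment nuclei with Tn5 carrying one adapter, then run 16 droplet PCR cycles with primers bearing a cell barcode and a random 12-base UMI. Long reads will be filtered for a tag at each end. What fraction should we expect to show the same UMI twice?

Comments. Too little UMI diversity is not a concern, since twelve random bases give nearly 17 million choices. Look instead at the ends of each strand, which are complementary. Such ends can pair, letting a polymerase extend one across whatever lies beyond the other. Here that overhang is the barcode and UMI, so a forecast based on independent priming would be far too low, and a healthy library would seem to have failed.

Expect most dual-barcode reads to have matching UMIs, probably because strands fold back and copy their own tags. About 80% is a working figure, though it rests on one platform. These are normal products, so add these steps:

1. Extract both tags, reverse-complement one, and reconcile the cell barcodes.
2. Plot the edit distance between UMIs, expecting a large peak at zero and a smaller one near 7–8.
3. Shuffle UMIs within each cell, and choose a cutoff that few shuffled pairs pass.
4. Keep both classes and restore the single-barcode reads, correcting UMIs against each other only where they match.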